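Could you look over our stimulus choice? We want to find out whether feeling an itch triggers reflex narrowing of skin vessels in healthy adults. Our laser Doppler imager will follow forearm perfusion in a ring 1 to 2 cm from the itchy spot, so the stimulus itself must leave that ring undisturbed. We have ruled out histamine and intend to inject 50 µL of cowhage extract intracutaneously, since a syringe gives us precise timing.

Change the stimulus, because injected cowhage is likely to flood your ring with axon-reflex flare and mask any constriction. Cowhage is nearly flare-free only as spicules. Injection enlarges the vasodilated area roughly tenfold, probably by reaching deeper mechano-insensitive C-fibres. Keep the syringe, but give 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both itch without widespread flare, although BAM8-22 may redden the spot itself. The evidence is limited, so first confirm against vehicle and histamine that dilation stays inside your ring.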